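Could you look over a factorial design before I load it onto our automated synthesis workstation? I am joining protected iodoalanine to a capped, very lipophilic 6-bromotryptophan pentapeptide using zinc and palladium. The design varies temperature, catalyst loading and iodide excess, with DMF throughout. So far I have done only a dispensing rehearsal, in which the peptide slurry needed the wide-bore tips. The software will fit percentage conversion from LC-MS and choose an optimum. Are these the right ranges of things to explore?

Put solvent into the design before any of those factors. A slurry means that your peptide is poorly soluble in DMF, a condition associated with stalled Negishi couplings and heavy bromine loss. Your software could end up selecting the least bad of many failures.

First, prepare the peptide at its final concentration in dry DMF/DMSO at 3:2 and at 3:1, and inspect both. Favour 3:2 as the default. The 3:1 blend can succeed with some solid present, though a suspension is harder to dispense evenly. The catalyst system copes with DMSO, yet going all the way to neat DMSO tends to cost yield, perhaps through metal coordination. Experience with these blends extends to only one pentapeptide, so run both with everything else fixed. A DMF-only vial will show what you actually gain.

Second, prepare the zinc offline. It takes around four minutes of stirring in 2% aqueous HCl, fast successive washes with water, ethanol, acetone and dry ether, and one hour of vacuum drying at 100 °C. Hold it under argon and dry it again for half an hour before loading. Degas the peptide stocks with argon for half an hour as well.

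Third, have each argon-blanketed reactor receive 4.4 equivalents of zinc and 10 mol% Pd(amphos)2Cl2, then solvent, then iodide, and peptide last. Four equivalents of iodide is usual, but use two for iodoalanine, which simplifies purification at little cost in conversion. Program a five-minute purge, sealing, and 24–48 hours of vigorous stirring at 40 °C.

Fourth, change the fitted response to product fraction at 220 nm, because conversion also rewards debromination. Track the bromide and the species 78 Da under its bromine-79 mass individually. Your target is 80–90% product with debromination below 10%. Investigate solubility and water before reopening the other factors.

Finally, cool, centrifuge and purify by reversed-phase HPLC. Do take an NMR spectrum, as an alanine by-product can co-elute unseen by LC-MS and inflate your yield.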